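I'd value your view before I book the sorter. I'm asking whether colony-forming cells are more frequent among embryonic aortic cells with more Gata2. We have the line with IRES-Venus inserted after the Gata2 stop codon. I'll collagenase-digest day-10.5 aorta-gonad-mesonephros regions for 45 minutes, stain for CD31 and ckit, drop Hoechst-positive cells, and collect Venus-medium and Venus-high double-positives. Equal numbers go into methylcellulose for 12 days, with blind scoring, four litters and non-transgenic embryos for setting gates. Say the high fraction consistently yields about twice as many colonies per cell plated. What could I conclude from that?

You could conclude that, among live CD31-positive, ckit-positive cells from the day-10.5 region, those expressing more Gata2, as read by your reporter, are about twice as likely to form a colony in methylcellulose.

The thing I'd pause over is whether brightness really ranks cells by Gata2. Venus is a separate protein, translated from the IRES, and it takes time to mature and outlasts the short-lived Gata2. But both come from the same transcript at the endogenous locus, so brightness should follow Gata2 expression averaged over the preceding hours. A cell that has just switched up or down could land in the wrong gate, and that sort of mixing would tend to shrink a real difference. To mislead you about the direction, the brighter pool would have to average no more Gata2 than the medium pool, despite having made more protein from the shared message. Nothing here suggests that, and you only need to rank two pools. Nor should a 45-minute digest, which both fractions share, appreciably reshuffle the Venus they have already accumulated.

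Equal numbers of live cells, blind scoring and consistency across four litters make the comparison sound. I'd report colonies per cell plated for each fraction, with the ratio calculated within each litter. The result is an association with progenitor frequency, so it leaves open whether extra Gata2 causes the colony-forming ability.

Go ahead and book the sorter.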